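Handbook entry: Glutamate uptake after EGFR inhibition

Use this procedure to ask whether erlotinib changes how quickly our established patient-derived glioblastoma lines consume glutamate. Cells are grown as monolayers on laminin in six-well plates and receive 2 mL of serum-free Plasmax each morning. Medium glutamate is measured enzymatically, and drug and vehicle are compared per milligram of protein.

1. Run a pilot at your working density, volume and feeding schedule, sampling 0, 1, 3 and 24 hours after feeding. Some such monolayers exhaust the roughly 100 µM glutamate in about three hours, but findings vary between laboratories.
2. Include laminin-coated wells without cells, so that background changes are not counted as uptake.
3. Keep the next-day endpoint if glutamate stays abundant and changes steadily. If it plateaus or runs out late, add time points to locate the fall.
4. If cells remove it within hours, collect at 0, 20, 40, 60, 120 and 180 minutes. A daily average would be about eightfold too low or worse, and could hide an erlotinib effect. Early collection comes from bench practice and has not been compared directly with endpoint rates.
5. Record exposure in those cultures as a pulse, because they probably spend about 21 hours a day near zero.
6. Fit only the initial straight section, well above detection, since exhausted samples give only lower bounds.
7. Calculate net uptake as (cell-free slope − culture slope) × volume ÷ protein, and compare treatments on that value.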